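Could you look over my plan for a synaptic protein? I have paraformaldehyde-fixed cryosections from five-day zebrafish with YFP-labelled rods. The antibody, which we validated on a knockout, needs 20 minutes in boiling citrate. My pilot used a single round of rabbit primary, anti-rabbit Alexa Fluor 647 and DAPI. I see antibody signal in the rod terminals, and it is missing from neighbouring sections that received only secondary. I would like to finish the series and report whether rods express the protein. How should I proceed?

Your design is sound, and you can carry on with it. Trouble arises in such lines when the antibody is detected in the reporter's channel on the assumption that heating has emptied it. Citrate boiling can quench GFP, but YFP and DsRed can persist through both boiling and lithium borohydride. Green rod signal could then be wholly reporter. You are detecting with Alexa Fluor 647, however, and YFP does not contribute under normal far-red settings, so your pilot can be read at face value.

1. Cut sections from several larvae, keeping adjacent sections from each for secondary-only controls.
2. Retrieve all slides together in 10 mM sodium citrate, pH 6, for 20 minutes at about 100°C.
3. Block and stain exactly as in the pilot, with the same 647 secondary and DAPI. There is no need to add bleaching or change fish.
4. Acquire DAPI, YFP and far-red separately. Choose a far-red exposure that avoids saturation, and hold it constant for stained and control slides.
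5. Identify rod terminals by their position and the remaining YFP. Reports of YFP survival are mixed and only qualitative, so look at the green channel of your pilot control to check that enough remains to outline the cells.
6. Score the terminals as positive where far-red signal clearly exceeds that in the matching control, and confirm that the pattern repeats across animals.

If the series agrees with the pilot, report that the protein is present in rod terminals. The signal lies in a channel of its own, it depends on the primary, and your knockout supports the antibody's specificity. For the figure, show the separate channels and the merge, with the secondary-only image displayed at the same brightness and contrast.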